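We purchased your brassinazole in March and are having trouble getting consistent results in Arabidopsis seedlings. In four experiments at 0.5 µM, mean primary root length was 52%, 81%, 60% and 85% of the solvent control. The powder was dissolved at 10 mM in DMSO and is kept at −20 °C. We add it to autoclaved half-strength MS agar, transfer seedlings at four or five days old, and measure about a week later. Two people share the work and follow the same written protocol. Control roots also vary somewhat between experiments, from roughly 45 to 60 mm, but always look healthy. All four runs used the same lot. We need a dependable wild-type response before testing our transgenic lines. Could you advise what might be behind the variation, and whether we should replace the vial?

I would keep the vial, since degradation would not explain activity returning in run three. Check whether the two weak runs share an operator or seedling age, then address these causes, likeliest first:

1. Dosing may differ. Fully redissolve single-use aliquots, add 0.5 mL of a 1 mM dilution per litre of agar at 50 °C, and mix thoroughly.
2. Timing varies. Transfer at exactly four days, mark the tips and measure new growth seven days later.
3. Growth conditions may differ. Use one shelf and randomise plate positions.

Next, have both people pour 0, 0.5 and 1 µM plates and transfer seedlings onto both sets, separating plate preparation from handling. Adopt 1 µM if it proves steadier. If responses stay weak with fresh stock, send us the lot number and results.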